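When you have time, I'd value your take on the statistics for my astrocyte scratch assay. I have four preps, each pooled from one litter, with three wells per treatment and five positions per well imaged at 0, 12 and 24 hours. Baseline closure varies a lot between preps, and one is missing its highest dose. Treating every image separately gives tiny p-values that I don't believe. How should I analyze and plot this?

You're right to distrust those p-values: images are subsamples, and your biological n is four.

- Calculate the area closed at each position relative to its own time zero, then average positions within wells and wells within each prep and treatment. If starting widths vary, use the distance advanced, since narrow scratches inflate percent closure.
- Choose one primary time point, using 12 hours if controls have nearly closed by 24.
- Fit a mixed model to those means, with dose as a categorical fixed effect and prep as a random effect. In R, use lmer(closure ~ dose + (1|prep)) with lmerTest loaded. This handles baseline differences and keeps the incomplete prep, provided the dose wasn't lost through toxicity. Prism's mixed-effects analysis also works.
- Compare doses with control using Dunnett's adjustment, reporting differences and 95% confidence intervals. If effects look proportional to baseline, analyze log values. Avoid testing data normalized to 100%, which erases the control variance.

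Plot closure against dose with one color per prep, connecting each prep's means and showing wells as faint dots. Note n = 3 at the top dose, and put the time course in a second panel.

If the result is borderline, use its variance to plan a follow-up with more preps, which will help more than extra images. Unless you blocked proliferation, call the outcome closure rather than migration.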